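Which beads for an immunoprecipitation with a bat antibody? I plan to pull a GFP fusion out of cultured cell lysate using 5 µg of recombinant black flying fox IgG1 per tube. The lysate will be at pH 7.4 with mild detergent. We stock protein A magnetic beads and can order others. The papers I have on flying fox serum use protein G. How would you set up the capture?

Notice that those papers handled a whole family of molecules at once, and your tube will contain only one of them. A ranking of reagents obtained on the family can understate how well the loser works for a particular member. With serum as your guide, you would pass over beads that are likely to do the job and wait for an unnecessary order.

Pick the beads from your antibody's subclass and its Fc contact residues. Recombinant black flying fox IgG1 binds both protein A and protein G well enough to be purified, even though serum IgG leans towards G. Other subclasses in serum might explain that, but the idea is untested.

So start with your protein A beads. The evidence comes from purification, and doesn't cover your detergent, so do one pilot. Mix 5 µg of antibody with more than enough beads in lysis buffer, and wash as you intend to. Run input, unbound and bead fractions on a reducing gel. The heavy chain, near 50 kDa, should be mainly on the beads. Order protein G if much of it fails to stay there.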